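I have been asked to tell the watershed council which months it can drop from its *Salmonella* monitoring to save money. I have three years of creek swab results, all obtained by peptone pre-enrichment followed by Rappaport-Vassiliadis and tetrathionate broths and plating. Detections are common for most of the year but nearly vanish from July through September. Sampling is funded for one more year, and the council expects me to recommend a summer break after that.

Before cutting summer, I need to know whether the gap belongs to the creek or to the culturing. Every negative here means only that two broths yielded nothing. Both can miss *Salmonella* that is still culturable in the pre-enrichment, and their recovery can stay poor for months. The spreadsheet cannot separate that from absence.

I will use the remaining year to check. Our BSL-2 lab will keep both broths and also streak every pre-enrichment directly onto XLT-4 on transfer day. We will incubate the plates at 37°C, read them at 24 and 48 hours, and confirm purified suspects by PCR. Any confirmed isolate will make a swab positive.

For each month, I will divide the positives both broths missed by all positives. I will also plot prevalence with and without them, comparing only the broth-only curve with past years.

If the gap fills in, a summer break would skip months when *Salmonella* is present. If it persists, the case for cutting is stronger. Evidence for seasonal broth failure is thin, so my recommendation waits for those curves.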